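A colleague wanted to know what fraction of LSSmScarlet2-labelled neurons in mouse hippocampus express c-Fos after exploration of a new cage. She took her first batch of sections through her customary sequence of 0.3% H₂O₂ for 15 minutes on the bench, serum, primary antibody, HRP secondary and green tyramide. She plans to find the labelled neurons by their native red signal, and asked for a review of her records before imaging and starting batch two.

The first incubation has to go. Although 0.3% peroxide is considered mild, that exposure can abolish LSSmScarlet2 fluorescence, however well the protein tolerates other harsh chemicals. Batch one cannot supply a trustworthy denominator from native signal, because any neurons still visible will tend to be the strongest expressers. She should stain fresh sections with no peroxide step, detecting c-Fos through a secondary coupled to a far-red fluorophore. Photographing one field before and after the revised procedure, with unchanged settings, will show whether the weakly labelled neurons are still countable.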